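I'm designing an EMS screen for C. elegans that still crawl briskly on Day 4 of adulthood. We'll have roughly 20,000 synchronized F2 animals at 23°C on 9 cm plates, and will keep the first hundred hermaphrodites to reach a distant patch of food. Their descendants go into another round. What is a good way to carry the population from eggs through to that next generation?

Best answer: Work backwards from the fact that your winners must become parents when they are already old. In any pooled selection, a rare variant may be represented by a single individual, and if that one leaves no young, finding it achieves nothing. By Day 4 a hermaphrodite has little self-sperm left, so your fastest mutant could easily be a dead end, and the screen would look emptier than it is.

You therefore need males. It seems natural also to keep FUdR well away from future mothers, since it inhibits DNA synthesis. Yet worms given it for one day around the start of adulthood can produce more offspring after late mating than worms that never meet it. That finding is unexplained and not widely replicated, and it says nothing for longer or earlier treatment.

Check the size of the benefit in wild type before committing all those plates. Set up four groups, with and without the pulse and with and without males, and record live progeny per Day 4 hermaphrodite and the share that have any. Adjust your hundred accordingly.

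For the screen itself, count from egg preparation. Grow on plain seeded NGM until hour 48, treat with 25 µM FUdR until hour 72, and wash back onto plain seeded NGM. Hold the race at hour 144, with no azide. Pool the winners with unmutagenized Day 1 males, and put their F2 through the same pulse and selection.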